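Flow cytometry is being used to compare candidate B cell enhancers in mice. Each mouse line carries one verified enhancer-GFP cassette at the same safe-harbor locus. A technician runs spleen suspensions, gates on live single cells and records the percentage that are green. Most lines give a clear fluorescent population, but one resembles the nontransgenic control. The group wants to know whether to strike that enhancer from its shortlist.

**1. Does the flat GFP histogram justify dropping the enhancer?**

It does not. A spleen with missing or altered B cells still supplies live cells, and could give the same histogram. The common locus, correct cassette and fluorescent sister lines do not establish that this line has B cells. Collecting more events in the GFP channel will not establish it either.

**2. What should the technician change?**

She should add an antibody against CD19 in a channel separable from GFP and run age-matched mice from the dark line and a positive line. She should compare B cell numbers and CD19 intensity first, then read GFP within that gate. If CD19 is absent, she should verify the staining and check B220 as a second marker.

**3. How is the new result interpreted?**

Green CD19-positive cells show activity. A normal B cell population without GFP supports no detectable activity at that age. If CD19 and GFP are both missing, she should report the line as inconclusive, with mouse counts, and retain it in the total tested. That finding warrants an independent line, but proves neither cell death nor harm caused by the enhancer.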